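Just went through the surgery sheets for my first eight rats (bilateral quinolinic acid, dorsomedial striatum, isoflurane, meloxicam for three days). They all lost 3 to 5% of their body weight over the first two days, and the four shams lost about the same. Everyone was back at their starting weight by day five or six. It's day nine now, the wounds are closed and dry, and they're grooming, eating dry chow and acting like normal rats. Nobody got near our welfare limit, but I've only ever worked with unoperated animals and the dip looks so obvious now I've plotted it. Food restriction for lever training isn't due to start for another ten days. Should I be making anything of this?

No, that's a normal recovery. Losing 3 to 5% over the first couple of days is routine after stereotaxic surgery, because rats eat and drink less following an anaesthetic and a scalp incision. Your shams lost the same amount, which points to the surgery itself rather than the quinolinic acid, and everyone was back to starting weight within a week. With closed wounds and normal eating and grooming at day nine, there's nothing to treat or to change for the next batch. The dip looks striking mostly because you're used to the smooth curves of unoperated animals.

Keep them on free food with your usual checks, and start restriction as planned. They'll be about 19 days out from surgery, which is a comfortable recovery period. The one thing to get right is the baseline: use each rat's average free-feeding weight over the last three days before restriction, weighed at the same time of day. They will probably have grown since surgery, so using the preoperative weights would restrict them harder than you intend. From there, bring them down gradually over about a week to your protocol's target, commonly 85 to 90%, allowing for growth if they're young. Handle them in the meantime, and put a few reward pellets in the home cage for a day or two before magazine training so that they'll eat them readily in the box.

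Hang on to that plot, because it's a useful reference for later surgeries. A rat that is still losing weight after day three or four, drops again after recovering, or is hunched and off its food would be departing from the pattern and worth raising with your vet or animal care staff. None of these eight has done that. The mild dip also says nothing about whether the lesions worked, as rats with good dorsomedial striatal lesions usually look perfectly ordinary in the home cage.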